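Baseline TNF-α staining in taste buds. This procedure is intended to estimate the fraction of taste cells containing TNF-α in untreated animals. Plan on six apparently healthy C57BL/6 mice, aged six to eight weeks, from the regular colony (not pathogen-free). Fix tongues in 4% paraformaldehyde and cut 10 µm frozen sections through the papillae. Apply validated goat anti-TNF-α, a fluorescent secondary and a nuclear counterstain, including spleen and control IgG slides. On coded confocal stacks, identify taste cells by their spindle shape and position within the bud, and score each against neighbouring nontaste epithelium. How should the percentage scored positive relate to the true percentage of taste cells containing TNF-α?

I first wonder whether every stained cell inside a bud would really be a taste cell. Macrophages, dendritic cells and lymphocytes can make TNF-α, and mice from a regular colony may carry more of them than pathogen-free animals. But a bud holds roughly 50 to 100 cells, so inflating the result by ten percentage points would take something like five to ten stained intruders per bud, all passing as taste cells. In healthy young mice, leukocytes lie mainly in the underlying connective tissue and surrounding epithelium, with few inside the buds. They are also usually round or branched, which confocal stacks help distinguish from a spindle running towards the pore. I would expect an occasional mistake, worth perhaps a point or two. CD45 staining could confirm that, but the estimate doesn't depend on it.

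Next I consider whether the staining faithfully separates positive from negative cells. TNF-α is secreted, so a cell holding very little could be missed, and any expression in the neighbouring epithelium would raise the bar for calling a cell positive. That would matter if many taste cells sat just at the threshold, but nothing here suggests they do. Paraformaldehyde retains cell-associated protein, the antibody is validated, the spleen shows that detection works, and control IgG reveals nonspecific signal, including any apparent staining in the reference epithelium. The nuclear counterstain also lets me count unstained cells, so the denominator needn't favour bright ones.

I therefore expect the percentage scored positive to approximate the true percentage of taste cells containing TNF-α, with small errors from faint cells and rare misidentifications. I would run the procedure as planned, counting cells by their nuclei within the bud, and report the result as the baseline fraction with detectable TNF-α in the sampled papillae of this colony.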